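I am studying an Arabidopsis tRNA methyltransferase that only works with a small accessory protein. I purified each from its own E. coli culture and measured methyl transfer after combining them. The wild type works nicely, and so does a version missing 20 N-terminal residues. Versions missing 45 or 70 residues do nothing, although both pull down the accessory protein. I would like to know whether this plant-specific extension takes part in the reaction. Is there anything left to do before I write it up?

Yes, you need to make the deletions in the same cells as the accessory protein. Some partners cover an aggregation-prone surface on their enzyme. An intact enzyme made alone may recover because its extension recruits the partner, while a shortened one may need protection from the moment it is synthesized. Your wild-type control cannot reveal that, and neither can the pull-downs, because inactive protein can still bind.

1. Co-express every construct, including wild type, with the partner from a dual-expression vector or compatible plasmids. Tag the enzyme's C-terminus, since you are cutting the other end.
2. Capture through that tag, gel filter, and discard aggregates. If you see several stoichiometries, separate them by ion exchange and check their masses by light scattering if you can.
3. Quantify both proteins on a calibrated gel and assay at equal enzyme concentration. Add free partner until the rate levels off, because weak complexes come apart on dilution.
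4. Alongside these, assay each enzyme purified alone, with and without saturating partner.
5. Run partner alone and a co-expressed catalytically dead mutant to exclude host activity.
6. Divide each initial rate per enzyme by that of wild type made the same way, and measure substrate kinetics for whatever is active.

A deletion that works by both routes has lost nothing essential in vitro. If it works only after co-expression, the missing stretch is unnecessary for catalysis and probably helps assembly or recovery from aggregation. Failure by both suggests a true requirement, provided you obtained a soluble, unaggregated complex. If no partner co-purifies, suspect binding or folding.

The evidence for this behavior is narrow, rescue may be partial, and the mechanism is inferred. You can check it by following light scattering while slowly heating the enzyme with zero to two equivalents of partner. The partner should delay aggregation, and an unrelated protein should not. Whatever you find, the extension could still matter in the plant.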